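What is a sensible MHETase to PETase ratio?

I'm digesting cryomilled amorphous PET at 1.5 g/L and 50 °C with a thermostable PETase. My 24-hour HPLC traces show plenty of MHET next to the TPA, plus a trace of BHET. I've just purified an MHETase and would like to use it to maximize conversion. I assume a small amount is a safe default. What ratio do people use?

Best answer: That depends on when you harvest, and a small amount isn't automatically safe. Free MHETase can hold PETase back straight away, possibly by obstructing its cleft or competing for the plastic, though neither explanation is established. Clearing MHET only earns that loss back once enough would have accumulated to inhibit. Your 24-hour samples could thus show steadily cleaner TPA and steadily worse conversion as you add more. By roughly 48 hours, something like one MHETase per three PETases may come out ahead.

Not everyone sees this, so try it with your own pair. Leave PETase unchanged and set up molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Pull samples at 12, 24, 36 and 48 hours, and keep going if the mixtures are still catching up. Then use this formula:

Conversion = 192.2 g/mol × (mol TPA + mol MHET + mol BHET) / starting grams of PET.

Divide by the no-MHETase result from the same hour. Anything below one is costing you breakdown. Take the best ratio at your harvest time and see whether it holds in a separate series.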